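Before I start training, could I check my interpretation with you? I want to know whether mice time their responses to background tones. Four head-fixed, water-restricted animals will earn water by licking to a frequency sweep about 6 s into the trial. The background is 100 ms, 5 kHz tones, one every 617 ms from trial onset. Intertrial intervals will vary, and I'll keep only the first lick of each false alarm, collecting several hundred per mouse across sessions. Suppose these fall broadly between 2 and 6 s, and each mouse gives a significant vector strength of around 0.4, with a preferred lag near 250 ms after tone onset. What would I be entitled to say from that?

A thirsty mouse hears the trial begin, grows more expectant as six seconds approaches, and meets a possible cue every 617 ms. Because the tones are fixed to trial onset, it could appear locked to them simply by timing from the start. However, a vector strength of 0.4 would require a single timed peak with a standard deviation of roughly 130 ms. Licks spread smoothly over 2 to 6 s cover more than six cycles and would give roughly 0.1 or less, so elapsed-time estimation cannot plausibly explain the result.

Once licking starts, its own rhythm could inflate the apparent locking, but keeping only first licks removes that contribution. Variable intertrial intervals also prevent the mouse from carrying a useful rhythm over from the previous trial.

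The supported conclusion is that, in each of these four mice, false alarms are timed to the background tones, with moderate locking and a preferred lag near 250 ms. That lag fits a reaction to the preceding tone. It does not establish prediction or entrainment, which would require omitted or jittered tones to test.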